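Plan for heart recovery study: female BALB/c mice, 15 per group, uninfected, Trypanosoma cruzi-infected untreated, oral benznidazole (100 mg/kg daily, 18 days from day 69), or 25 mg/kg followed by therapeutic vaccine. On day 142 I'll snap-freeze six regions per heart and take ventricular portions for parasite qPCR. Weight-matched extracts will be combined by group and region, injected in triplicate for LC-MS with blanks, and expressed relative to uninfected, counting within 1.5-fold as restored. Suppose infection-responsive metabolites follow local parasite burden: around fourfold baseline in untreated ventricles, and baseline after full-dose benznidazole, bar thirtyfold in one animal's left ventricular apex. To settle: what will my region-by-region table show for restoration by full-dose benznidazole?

Following the tissue through your steps, snap-freezing and extraction can alter labile metabolites, but similar handling across groups should largely cancel that in the ratios. Combining the extracts does something more consequential: it turns fifteen animals into one arithmetic mean before the instrument sees them.

Could one mouse move that mean enough to matter? With fourteen at baseline, the fifteenth only needs to exceed 8.5-fold to push the pool beyond your 1.5-fold limit. At thirtyfold, the left ventricular apex pool will read (14 × 1 + 30)/15, or about 2.9-fold. Against fourfold in untreated mice, that looks like only about a third of the disturbance has resolved, although fourteen of fifteen animals have recovered completely at that site. Any loss of the other mice would increase that animal's weight in the pool.

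Triplicate injections will agree closely because they sample the same mixture, and the blanks will be clean. Neither can distinguish one extreme heart from fifteen moderately abnormal ones. Individual qPCR could flag the mouse if the portion taken includes the focus, but it could not show that the other fourteen had normal metabolites.

Your table will therefore show the affected ventricular regions restored by full-dose benznidazole except for the left ventricular apex, which will read about 2.9-fold and be scored as not restored. It will look like a region that resists recovery, when it actually reflects a focal treatment failure in one mouse. Keep the extracts separate by animal and region, use pools for quality control, and report the median and fraction of animals restored alongside matched qPCR. If instrument time is limiting, save individual aliquots before pooling and run them, with their uninfected comparators, for any region that fails. Here that would show a baseline median and fourteen of fifteen restored at the apex.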